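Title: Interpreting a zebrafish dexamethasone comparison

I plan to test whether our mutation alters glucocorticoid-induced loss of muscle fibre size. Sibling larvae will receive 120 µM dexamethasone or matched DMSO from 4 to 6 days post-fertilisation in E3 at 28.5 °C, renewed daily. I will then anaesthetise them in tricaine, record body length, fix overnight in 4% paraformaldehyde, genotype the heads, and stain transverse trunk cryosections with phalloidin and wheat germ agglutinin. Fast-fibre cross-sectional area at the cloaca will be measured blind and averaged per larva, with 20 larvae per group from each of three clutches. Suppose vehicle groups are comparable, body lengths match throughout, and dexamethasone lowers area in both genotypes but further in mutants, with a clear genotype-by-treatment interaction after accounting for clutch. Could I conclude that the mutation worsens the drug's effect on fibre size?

The claim concerns a difference between two drug responses, so the genotype-by-treatment interaction is the relevant evidence. An interaction can mislead when groups start at different sizes, because equal proportional losses then appear as unequal absolute losses. Comparable vehicle groups largely remove that concern, since a greater absolute reduction in mutants is also a greater proportional one.

Dexamethasone can slow overall growth, and smaller larvae might simply have smaller fibres. Matching body lengths make general stunting an unlikely explanation. Larvae are also exhausting their yolk at this age, but siblings of the same age share that transition, and a genotype difference in nutrition alone should appear in the vehicle groups. The concentration is high, yet below the approximate aqueous solubility of the drug, and daily renewal with matched DMSO addresses depletion and solvent effects.

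Measurement artefacts deserve similar scrutiny. Paraformaldehyde and cryosectioning can alter fibre dimensions, while oblique cuts inflate area. To create this result, however, they would have to affect treated mutants selectively, and nothing in the shared processing suggests that. Sampling at the cloaca fixes the axial position, restricting measurement to fast fibres avoids shifts in fibre type, and wheat germ agglutinin marks boundaries independently of actin staining. Averaging per larva and accounting for clutch prevent numerous related fibres from exaggerating the evidence.

The remaining alternatives concern mechanism. Mutants might absorb more drug, clear it more slowly or respond more strongly within muscle. Likewise, a smaller area at six days could reflect shrinkage, restrained fibre growth or a changed share of small new fibres. These possibilities would matter for a claim about muscle-intrinsic atrophy, but each is a route by which the mutation could worsen the effect on average fibre size.

Given the supposed results, the risk of a misleading interpretation appears low. It can be concluded with reasonable confidence, and without changing the plan, that the mutation worsens the dexamethasone-induced reduction in fast-fibre cross-sectional area under these exposure conditions.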